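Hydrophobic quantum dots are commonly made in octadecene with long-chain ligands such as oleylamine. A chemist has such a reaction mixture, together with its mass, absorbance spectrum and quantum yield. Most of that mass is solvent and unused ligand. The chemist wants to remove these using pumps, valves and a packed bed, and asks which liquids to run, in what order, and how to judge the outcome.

The telling detail is the octadecene, an oil that mixes poorly with methanol and readily wets hydrophobic surfaces. The procedure can be derived from those properties.

Dots appear in the product only if something retained them in the bed. Ethanol precipitation suffices in a centrifuge, but the agglomerates do not attach to beads unassisted, and less oil stays on the packing. Under methanol, the oil spreads over the beads with the dots inside it. It follows that methanol should be the loading solvent. Confirm this by shaking crude, beads and solvent under ultraviolet light, where the fluorescence should sit on the beads.

A film needs hydrophobic area, so pack nonporous octadecyl-silanized glass of about 70–110 μm. Washes need a scale, so define VE as the volume eluting 99.5% of a dye pulse's integrated signal.

Film capacity is finite. After methanol conditioning, start with 2 mL of crude per 24 mL column, delivered with methanol at up to 10 mL/min. Confine the band to three quarters of the bed, and answer any breakthrough by checking wetting and lowering the load.

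Impurities must now leave the film, so wash with 2 VE of methanol. Ethanol is more miscible with oil and ligands, which makes it bad for capture but good for finishing. Apply 0.5 VE, stopping sooner if dots emerge. Then elute with hexane, collecting by fluorescence.

Since absorbance is proportional to concentration, recovery = (A × V) of product / (A × V) of feed, where A is the dilution-corrected first-exciton absorbance and V is volume. Since the impurities are far less volatile than the alcohols, removal = waste residue mass / crude mass, after overnight drying at 100 °C.

Both should be around four fifths, although support comes from just one formulation. Measure them yourself, along with quantum yield and residual ligands by gas chromatography.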